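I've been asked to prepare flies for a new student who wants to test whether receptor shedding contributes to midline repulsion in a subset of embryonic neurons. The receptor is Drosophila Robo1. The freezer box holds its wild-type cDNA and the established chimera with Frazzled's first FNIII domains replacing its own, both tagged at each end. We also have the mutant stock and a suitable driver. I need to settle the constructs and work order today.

Is there any reason to redesign this chimera? The worry with the Frazzled swap arises when it is carried over to a paralog. On Robo3 in cultured cells, it leaves cleavage intact and removes detectable binding to RPTP69d, the partner that raises Robo3 surface levels. A weak rescue could then look like a requirement for shedding. For that receptor, I would have to map the cut and screen new mutants for both resistance and partner binding.

My receptor is Robo1, though, and this is the very construct known to make it uncleavable. I am transferring nothing between paralogs, and its failure on Robo3 does not undermine it here. I'll use the existing chimera with the ordinary controls.

1. I'll sequence both plasmids to confirm the junctions, tags and reading frames.
2. I'll express them at similar levels in cells and blot lysates and medium as a routine reagent check. Using the cytoplasmic tag, I'll calculate fragment divided by fragment plus full-length protein. The chimera should give a lower value and release less ectodomain.
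3. I'll stain unpermeabilized cells to confirm that both proteins reach the surface.
4. I'll have both UAS constructs inserted at the same landing site, so that position effects do not confuse the comparison.
5. I'll cross each into the robo1 mutant background with our driver, keeping mutants without a transgene and normal embryos as references.
6. I'll stain for the tags to check comparable expression in axons, then score ectopic midline crossing in stage-matched embryos, blind to genotype.

The key comparison is rescue by the chimera against rescue by wild-type Robo1, so the wild-type transgene has to rescue before I interpret any difference. The plasmids can go out for sequencing this afternoon.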